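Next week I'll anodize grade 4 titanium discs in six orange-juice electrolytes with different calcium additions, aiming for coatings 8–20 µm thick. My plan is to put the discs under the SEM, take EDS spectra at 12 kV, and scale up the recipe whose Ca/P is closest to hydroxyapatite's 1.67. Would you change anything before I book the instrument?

Yes, make the choice from polished cross-sections. These coatings can read several tenths higher from the top than in section, so your plan could throw out the recipe that is mostly hydroxyapatite. Take your top-view spectra and thin-film XRD patterns first, then cut and polish a disc from all six recipes. Scan three lines across each coating at 12 kV, three points per micrometer, and calculate atomic Ca/P for the outer 2 µm. Report both views, and scale up the recipe that ranks best in section among those where XRD confirms hydroxyapatite.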